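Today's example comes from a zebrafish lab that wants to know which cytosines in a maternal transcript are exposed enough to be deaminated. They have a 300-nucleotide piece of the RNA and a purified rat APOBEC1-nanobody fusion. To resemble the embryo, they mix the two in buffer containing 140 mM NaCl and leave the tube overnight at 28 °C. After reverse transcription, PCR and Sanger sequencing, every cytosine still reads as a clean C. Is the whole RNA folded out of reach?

Repeat the reaction at about 20 mM final NaCl, counting salt from the protein stock, for 16 hours at 37 °C. Salt and cooling strongly inhibit this purified enzyme, so that blank says nothing about folding. Expect no visible editing at even 75 mM or at 25 °C, and only about a quarter conversion in warm, low-salt buffer. Cold saline therefore makes a reversible off switch while you target the enzyme. Results from other labs are mixed, so check your own preparation at 20, 50, 75 and 150 mM beside a no-enzyme tube.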